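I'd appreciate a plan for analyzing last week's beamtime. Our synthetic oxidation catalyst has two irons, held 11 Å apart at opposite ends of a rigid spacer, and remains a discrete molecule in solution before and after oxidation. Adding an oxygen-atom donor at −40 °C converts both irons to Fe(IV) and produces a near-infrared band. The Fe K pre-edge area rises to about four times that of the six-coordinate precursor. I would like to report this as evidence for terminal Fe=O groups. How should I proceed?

Go ahead with that interpretation. A strong pre-edge can mislead when two irons are near enough to share oxo bridges, since an unevenly bridged core can absorb as strongly as one with a terminal oxo. That arrangement needs a separation of about 3 Å. Your spacer keeps the metals 11 Å apart in discrete molecules, so each end can be read as an ordinary mononuclear site, and you have no bridged alternatives to model.

Begin by comparing the first and last scans at each spot, and discard any in which the edge has drifted downward through photoreduction. Calibrate the energy against iron foil, average the good scans and scale the edge step to one. Next, fit the precursor and product over the same window with the same background function. Quote the integrated areas per iron, with the spread among acceptable fits.

Finally, set your area, peak position and near-infrared band beside those of known terminal oxoiron(IV) complexes with similar donors. If they are in line, state that the increased intensity supports a short terminal Fe=O bond at each site.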